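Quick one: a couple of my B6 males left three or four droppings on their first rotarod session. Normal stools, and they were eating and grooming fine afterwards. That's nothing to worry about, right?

Right, that's nothing to worry about. Mice commonly defecate when they're handled or put somewhere unfamiliar, and three or four droppings during a first rotarod session is ordinary. With normal stools and normal eating and grooming afterwards, you can carry on as planned and keep both males in the study.

You'll probably see fewer droppings as they get used to the task, though some mice always leave a few. Just clear them away, wipe the rod and lanes with 70% ethanol or your usual cleaner, and let everything dry so the next mouse has a good grip.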